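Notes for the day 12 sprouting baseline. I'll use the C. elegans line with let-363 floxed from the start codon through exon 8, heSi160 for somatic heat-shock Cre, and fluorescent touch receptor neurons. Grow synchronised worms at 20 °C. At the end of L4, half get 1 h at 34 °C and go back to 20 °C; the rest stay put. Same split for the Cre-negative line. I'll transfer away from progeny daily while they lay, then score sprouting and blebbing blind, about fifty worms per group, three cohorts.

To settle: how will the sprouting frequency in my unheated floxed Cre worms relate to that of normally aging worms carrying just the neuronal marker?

The loxP sites should leave let-363 functional until Cre acts, so this depends on whether the heat-shock promoter leaks enough at 20 °C to matter. Its basal activity is very low at that temperature. Deletion is permanent, so rare events could accumulate by day 12, but shifting the baseline would probably require losing both copies in the touch neurons or surrounding tissue of a sizeable share of worms. Widespread early deletion would cause larval arrest, so those animals wouldn't enter an adult cohort.

With about 150 worms per group, sampling error on a sprouting frequency is roughly four percentage points, and occasional mosaic animals would shift it by less than that. The unheated Cre-negative group already gives me a comparison in which no excision can occur.

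I expect the unheated floxed Cre worms to sprout at about the same frequency as marker-only worms on day 12, and I'll use them as the normal aging baseline.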